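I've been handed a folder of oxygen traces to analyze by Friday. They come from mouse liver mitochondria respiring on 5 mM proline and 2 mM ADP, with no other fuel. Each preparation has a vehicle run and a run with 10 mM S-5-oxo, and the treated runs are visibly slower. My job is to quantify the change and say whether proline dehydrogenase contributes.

Can I trust this inhibitor here? I would worry if I were interpreting an unchanged rate in kidney mitochondria. There, 10 mM S-5-oxo can miss proline dehydrogenase altogether, and I would need tetrahydro-2-furoic acid (THFA), which works in kidney as well as liver. But these samples are all mouse liver, where S-5-oxo does inhibit at this dose and proline concentration. I can analyze them in the normal way.

I'll take the slope over a stable stretch of each trace, using the same time window for both members of a pair, and normalize to mitochondrial protein. Then I'll divide the treated rate by the vehicle rate and subtract that ratio from one to obtain the fraction inhibited. I'll summarize the mean and spread across independent preparations.

Proline is equal throughout and is the only fuel, so the pairs are comparable. I'll write that the slowing supports a contribution from proline dehydrogenase in liver. Since the block may be partial, I won't assign the leftover respiration to another enzyme.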